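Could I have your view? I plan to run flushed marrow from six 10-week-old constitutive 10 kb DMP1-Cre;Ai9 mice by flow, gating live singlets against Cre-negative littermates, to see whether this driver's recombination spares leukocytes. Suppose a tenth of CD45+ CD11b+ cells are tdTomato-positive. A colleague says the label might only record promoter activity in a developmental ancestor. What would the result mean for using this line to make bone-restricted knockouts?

Let's start with what Ai9 records. Cre removes a stop cassette, and every descendant inherits that deletion. Our colleague could therefore be right that the promoter fired only in an ancestor. But a floxed gene deleted in that ancestor would be inherited in just the same way. Timing matters for claims about adult DMP1 expression, but it cannot rescue the specificity of a constitutive knockout.

Next we ask whether handling could make unrecombined cells red. Flushing and filtering shear labelled cells, whose fragments can stick to leukocytes and pass a singlet gate, and phagocytes can also ingest red material. Littermates control for autofluorescence and background from the stains, but not for this transfer. However, osteocytes mostly stay in the bone, so labelled osteoblasts and stroma would have to coat a tenth of a very abundant population. Fragments of genuinely recombined macrophages could inflate the percentage, but would themselves mean leukocyte recombination. Borrowed label tends to give a dim smear, whereas recombined Ai9 gives a distinct bright population, so we can check our plots.

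Finally, Ai9 recombines easily, so a less sensitive floxed allele might be deleted in fewer cells. That limits how far we can carry over the figure of 10%.

We should read the result as evidence that this driver does not spare myeloid cells, and we cannot assume its knockouts are bone-restricted. We should measure deletion of the actual target in sorted CD11b-positive cells and, if it matters to the phenotype, use wild-type marrow transplantation or a validated inducible driver.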